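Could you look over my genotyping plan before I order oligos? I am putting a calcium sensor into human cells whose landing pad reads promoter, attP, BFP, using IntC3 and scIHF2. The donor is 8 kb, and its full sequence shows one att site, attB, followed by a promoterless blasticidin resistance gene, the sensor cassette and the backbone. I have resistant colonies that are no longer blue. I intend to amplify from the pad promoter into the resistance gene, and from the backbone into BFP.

Order those two pairs, working from the donor opened at attB: promoter, attR, resistance gene, sensor, backbone, attL, BFP. IntC3 tends to bypass attB when the same donor also offers attL, and that calls for a different map. Your plasmid has attB alone, so the ordinary attP × attB reaction applies and your primers span the correct junctions. Include parental DNA as a negative control, subclone colonies that give both bands, and sequence the products. Then confirm internal order and copy number as usual.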